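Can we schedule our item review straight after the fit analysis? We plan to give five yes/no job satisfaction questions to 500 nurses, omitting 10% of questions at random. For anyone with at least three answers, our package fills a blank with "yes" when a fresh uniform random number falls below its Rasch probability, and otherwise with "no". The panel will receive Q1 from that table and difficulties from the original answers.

Best answer: Model-generated entries are going into a test of that model, so it matters how they are made. If the likelier value always wins, a smooth probability becomes a sharp threshold, which refitting cannot undo. Even with only 10% missing at random, Q1 would then reject a true model about one time in five, and your panel might debate faults that don't exist.

That requires the filling to remove chance variation, and your package preserves it. A blank with probability 0.7 becomes "yes" seven times in ten, just as the model says a real answer would. For a design like yours, such draws keep false rejection close to the nominal 5%. Run the analysis as planned and book the review to follow it.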